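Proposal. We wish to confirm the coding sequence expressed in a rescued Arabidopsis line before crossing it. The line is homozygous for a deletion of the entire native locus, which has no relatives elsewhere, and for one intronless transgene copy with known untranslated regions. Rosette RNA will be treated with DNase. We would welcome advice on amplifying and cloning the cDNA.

Review. Taking a consensus from amplified molecules can mislead, since the easiest template to copy overtakes the rest. At native loci with duplicated first exons, differing 5′ untranslated regions can let the forward primer select the majority coding sequence, even in inbred plants.

That requires at least two templates in competition. Your deletion removes every native source, and the single transgene supplies just one coding sequence, so there is no rival to suppress.

Use one primer pair in the transgene's untranslated regions, with a proofreading polymerase and the customary control lacking reverse transcriptase. Sequence a handful of clones and accept their consensus.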